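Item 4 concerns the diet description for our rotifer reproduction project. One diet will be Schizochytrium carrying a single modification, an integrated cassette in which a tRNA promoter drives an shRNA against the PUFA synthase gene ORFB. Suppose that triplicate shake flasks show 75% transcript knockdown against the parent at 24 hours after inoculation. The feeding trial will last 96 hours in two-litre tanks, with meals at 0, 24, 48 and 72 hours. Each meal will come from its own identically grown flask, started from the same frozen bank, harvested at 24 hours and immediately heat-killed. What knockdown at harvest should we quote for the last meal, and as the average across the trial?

A knockdown measurement describes cells of a particular strain, grown in a particular way and sampled at a particular age. It carries over to another batch when those things stay the same. Here the 75% figure comes from shake flasks at 24 hours, so we need to follow each meal back to its flask and see whether anything differs.

It is natural to worry about the 96-hour trial, because RNA interference can fade. That happens when a single dose of RNA is diluted as cells divide, but an integrated cassette is inherited and keeps producing the hairpin. A cassette can also become silenced over many passages, and both tRNA promoter activity and ORFB expression can change as a culture ages and runs short of nutrients. Those effects would matter if one culture supplied all the meals. In this design, however, the meal given at 72 hours comes from a flask that is only 24 hours old, started from the same frozen bank as the first. It has had no extra time to age or drift.

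The two-litre tanks do not introduce a change of growth scale either, because the cells are grown in flasks and are dead before they enter the water. They cannot recover ORFB expression there. Heating may degrade their RNA, but that comes after harvest, which is the moment your description refers to. Separate flasks will vary a little, although nothing makes that variation run in one direction with meal order. Averaging four meals with the same expected value simply returns that value.

Quote about 75% ORFB transcript knockdown relative to the parent for both the last meal and the trial average, describing it as the expected value from triplicate flasks harvested at 24 hours. I am confident in this, within ordinary variation between flasks.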